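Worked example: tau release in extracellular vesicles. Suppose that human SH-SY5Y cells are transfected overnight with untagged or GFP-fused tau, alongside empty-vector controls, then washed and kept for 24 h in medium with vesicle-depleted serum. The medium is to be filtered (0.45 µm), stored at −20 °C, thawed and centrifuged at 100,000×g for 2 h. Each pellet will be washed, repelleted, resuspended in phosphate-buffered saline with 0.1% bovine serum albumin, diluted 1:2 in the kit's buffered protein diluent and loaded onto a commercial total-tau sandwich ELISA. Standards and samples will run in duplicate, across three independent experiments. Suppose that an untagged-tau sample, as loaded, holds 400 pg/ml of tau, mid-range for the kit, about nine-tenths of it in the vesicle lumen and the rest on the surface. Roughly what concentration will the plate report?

A sandwich ELISA counts only the tau that can reach both the capture antibody on the plate and the detection antibody. Antibodies cannot cross a lipid bilayer, so tau inside an intact vesicle is invisible and is discarded when the wells are washed.

Does anything in this procedure open the vesicles? Phosphate-buffered saline with albumin preserves them, and a buffered protein diluent should do the same unless it contains enough detergent to dissolve membranes. Freezing and thawing may rupture some, but that happens before centrifugation, so the tau released then is lost with the supernatant. The nine-tenths figure already describes the sample as loaded. The plate wash usually contains a little Tween, but it comes after the capture incubation, and most of what it might release is rinsed away.

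The accessible tau is therefore the surface tenth, or 0.1 × 400 pg/ml. **The plate will report roughly 40 pg/ml, about tenfold too low.** Some leakage during incubation could raise this, while poorly exposed surface epitopes could lower it. Correcting for the 1:2 dilution would give about 80 pg/ml for a suspension that really holds 800 pg/ml.

Nothing in the run would flag the error. The standards are free tau and will give a good curve, and the duplicates and independent experiments can agree closely because they all miss the same pool. The reading may also lie near the bottom of the kit's range, where precision is poor.

To measure total vesicular tau, lyse the pellet with an assay-compatible detergent, such as 0.5–1% Triton X-100, and dilute it to a level the kit tolerates. Put the same final detergent concentration in the standards and check recovery of spiked tau. Running a split sample is especially informative, since the lysed half should read near 400 pg/ml and the difference between the halves estimates the luminal pool.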